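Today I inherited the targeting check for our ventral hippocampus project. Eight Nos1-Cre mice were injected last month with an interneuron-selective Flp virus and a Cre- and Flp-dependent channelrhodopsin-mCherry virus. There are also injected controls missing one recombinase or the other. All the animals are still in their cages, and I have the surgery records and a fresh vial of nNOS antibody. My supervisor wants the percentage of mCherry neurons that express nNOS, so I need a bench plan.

Normally I would perfuse with 4% paraformaldehyde (PFA) and post-fix overnight, but that can hide nNOS, probably by masking epitopes. I could lose about half the positive somata and wrongly blame the viruses. I can't count on a shorter post-fix to rescue them. The decision that matters most is to lower the concentration too.

1. I'll prepare 1% PFA in 0.1 M phosphate buffer, pH 7.4. The main samples must never meet 4%, even by perfusion.

2. There is no validated duration, so I'll run a pilot. After deep anesthesia and decapitation, I'll immerse hippocampal blocks at 4°C for one, two or four hours. I'll adopt the shortest time that preserves structure and mCherry right through the block. Whether immersion beats perfusion is unknown.

3. I'll put a few other blocks in 4% PFA to see how much difference fixation makes with our antibody.

4. I'll rinse promptly, support the soft tissue in agarose, and cut vibratome sections of about 50 µm. Both fixation groups will go through one staining batch.

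5. I'll keep stimulation history the same across mice, because optogenetic activation may increase nNOS staining.

6. I'll score thin confocal planes, making sure the signal sits inside each red cell. Pyramidal cells and their dendrites show nNOS after gentle fixation, so they could create false overlap and are useless as negative controls.

7. For every mouse, I'll compute 100 × double-positive somata / all mCherry-positive somata and record the fixation beside it. I'll also look along the processes, which sometimes stain when the soma is blank. My percentage will therefore be a floor.

If overlap looks poor, I'll examine the two fixation groups and the missing-recombinase controls before suggesting leak. A handful of bright cells won't convince me that weak ones are detectable. Anyone who needs fine morphology or other antigens may need separate, more firmly fixed tissue.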